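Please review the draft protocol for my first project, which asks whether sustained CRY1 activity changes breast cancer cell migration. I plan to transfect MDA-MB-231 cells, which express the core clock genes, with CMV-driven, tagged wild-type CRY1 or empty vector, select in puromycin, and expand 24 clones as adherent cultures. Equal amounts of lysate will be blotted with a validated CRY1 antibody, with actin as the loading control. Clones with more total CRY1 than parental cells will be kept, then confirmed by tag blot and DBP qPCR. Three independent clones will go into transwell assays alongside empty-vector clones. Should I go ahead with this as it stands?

I need clones with sustained CRY1 activity, so I should check whether each step actually enriches for them. Puromycin selection and cloning can produce lines that migrate differently by chance, but empty-vector clones share that history, and three independent clones offer reasonable protection. A tag could impair CRY1, which the DBP measurement should reveal. Actin could shift with a migration phenotype, but loading equal amounts of lysate makes a large error unlikely.

Then there is what the added CRY1 does to the thing I am screening. CRY1 represses CLOCK–BMAL1, which drives transcription of endogenous CRY1 as well as DBP. These cells express the core clock genes, so I should expect a working transgene to turn down the native gene, even if the cultures have no strong rhythm. The CMV-driven copy escapes that feedback. A clone could therefore replace much of its regulated CRY1 with constitutively produced protein while showing little change in the total.

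That makes my first filter unreliable. Very strong expressers would still pass, but I could discard moderate expressers with exactly the sustained activity I want. Keeping only high totals could also favour extreme expression, or clones in which the protein represses poorly. Antibody validation does not help, since the antibody would be reporting the total correctly. A large tag might separate the two bands, but my rule still adds them together. The tag blot and DBP qPCR come too late to rescue anything already discarded, and with only 24 clones I cannot afford many false negatives.

I would change the screening order before going ahead, because selecting on total CRY1 carries a real risk of throwing away useful clones. I will screen all 24 by tag blot, then choose three tag-positive clones with reduced DBP relative to identically handled empty-vector clones, whether or not their total CRY1 exceeds the parental level. The transwell assays can then proceed as planned.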